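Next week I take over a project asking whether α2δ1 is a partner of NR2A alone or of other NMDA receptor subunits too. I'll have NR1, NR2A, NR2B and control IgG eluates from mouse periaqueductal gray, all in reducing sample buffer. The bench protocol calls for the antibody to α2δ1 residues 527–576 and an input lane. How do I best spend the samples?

My first blot has to use the α2 N-terminal antibody, C5105, on every eluate. The protocol's antibody picks up α2δ1 with NR2A but mostly overlooks it with NR1 and NR2B, so it would hand me "NR2A alone" for an association that is shared. The input could look perfect throughout.

I'll read α2 at around 150 kDa and save the lower strip of membrane for confirmation with a δ1 antibody. Any subunit with an N-terminal band above IgG goes on my list of partners.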